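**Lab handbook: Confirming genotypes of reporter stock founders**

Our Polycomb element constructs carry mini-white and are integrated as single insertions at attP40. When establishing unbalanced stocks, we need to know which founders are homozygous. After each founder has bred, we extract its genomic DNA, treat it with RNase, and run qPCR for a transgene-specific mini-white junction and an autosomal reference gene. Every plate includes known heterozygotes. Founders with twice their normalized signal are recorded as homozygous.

Expecting a doubling is unsafe when the readout is eye pigment. Mini-white alone can give much more than twice the pigment in homozygotes, so measuring silencing requires an empty reporter at the same site. This assay counts genomic DNA, which doubles however strongly the reporter is expressed. Use the ordinary copy number calculation.

1. Confirm that both primer pairs amplify with efficiencies near 100%, because the formula assumes this.
2. Run each sample in triplicate with no-template controls on the plate. The expected difference is only one cycle, so pipetting error and contamination matter.
3. Calculate ΔCt = transgene Ct − reference Ct to correct for DNA input.
4. Subtract the mean ΔCt of the known heterozygotes to obtain ΔΔCt. This sets one copy as the standard.
5. Calculate copy number = 2^(−ΔΔCt). Record values near 1 as heterozygous and values near 2 as homozygous.
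6. Repeat intermediate results, and keep vials in which both parents are confirmed homozygotes, since one heterozygous parent leaves the insertion segregating.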